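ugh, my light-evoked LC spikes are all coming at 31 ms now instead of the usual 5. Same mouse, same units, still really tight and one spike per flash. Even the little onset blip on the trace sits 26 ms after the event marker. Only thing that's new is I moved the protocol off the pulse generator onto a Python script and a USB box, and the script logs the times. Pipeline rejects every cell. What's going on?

Your event marker is almost certainly 26 ms early. The blip is the light artefact, and the spikes still follow it by 5 ms. The script is probably logging the command time, before software and USB delays.

For existing recordings, detect the artefact on each trial, realign to its onset and rerun the pipeline with the same criteria. Subtracting 26 ms is fine if the offset holds to within about a millisecond, but check the start and end of each session for drift.

Next time, split the box's TTL into a digital input on the recording system and use those edges as events. Send trains as hardware-timed waveforms if the box allows it. A quick photodiode recording at the fibre tip will confirm that TTL, light and blip coincide.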